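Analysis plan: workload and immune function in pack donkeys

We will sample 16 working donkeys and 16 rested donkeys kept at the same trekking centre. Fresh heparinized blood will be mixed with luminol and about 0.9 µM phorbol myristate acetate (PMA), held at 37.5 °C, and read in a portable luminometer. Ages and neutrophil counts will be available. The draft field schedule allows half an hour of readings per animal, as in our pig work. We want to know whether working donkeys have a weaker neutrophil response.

Donkeys are close relatives of horses, yet this schedule was written for pigs. Under these conditions, horse blood peaks at around 50–60 minutes, compared with 10–15 minutes reported for pigs. If donkeys resemble horses, half an hour would capture only the rise, and a slow responder would be scored as weak. The horse evidence is limited and may not transfer, so we will establish the timing first.

We will read a few donkeys from each group every 5 minutes for at least 90 minutes, alongside buffer controls. Every stimulated curve must turn downward. If a maximum falls among the final readings, we will lengthen the recording. The main collection will then use one common duration, no shorter than 90 minutes.

Each reading will be divided by the neutrophil count from that draw. The primary analysis will compare whole curves in a mixed model containing workload, time and their interaction, with a random intercept per donkey and autoregressive errors. AIC will decide whether age is included. Peak height and area will be secondary outcomes.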